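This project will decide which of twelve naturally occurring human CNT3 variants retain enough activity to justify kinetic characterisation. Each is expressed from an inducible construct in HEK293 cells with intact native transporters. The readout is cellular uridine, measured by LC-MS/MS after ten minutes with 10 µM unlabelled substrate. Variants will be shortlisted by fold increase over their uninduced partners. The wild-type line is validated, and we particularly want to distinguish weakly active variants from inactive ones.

We will select the equilibrative transporter inhibitor from measured wild-type ratios before classifying any variant, with 50 nM nitrobenzylthioinosine (NBMPR) as the provisional choice. Blocking more completely with dipyridamole can lift uninduced uridine severalfold and compress fold changes, so a weak variant could be called inactive. Retention of endogenous uridine is a plausible but unproven cause, and the evidence is limited to one cell system.

Induced and uninduced wild-type cells will be tested in triplicate with NBMPR, 5 µM dipyridamole or no inhibitor. Each arm will have substrate-free blanks, in which a rise would suggest retention. Blanks will be reported without subtraction, because removing a large share of the denominator makes ratios erratic.

The arm with the highest induced/uninduced ratio will be fixed for all variants, regardless of which gives the largest absolute difference. Shortlisting thresholds will be anchored to our own known-good wild-type runs under that condition.

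For shortlisted variants, clearance will be calculated as (induced rate − uninduced rate)/substrate concentration, within the linear uptake period. Any extension to gemcitabine will require fresh inhibitor selection, because dipyridamole may then perform best.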